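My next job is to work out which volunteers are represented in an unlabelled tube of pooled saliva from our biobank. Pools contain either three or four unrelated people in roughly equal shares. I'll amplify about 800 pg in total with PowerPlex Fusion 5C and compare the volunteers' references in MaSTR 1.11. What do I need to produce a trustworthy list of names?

Entering four would cover everyone, but if there are three, absent volunteers will get Simple ("sub-source") likelihood ratios of some ten thousand to tens of billions. I need Overall, which keeps them around or beneath 1. Entering only three is risky too, since these are equal donors and Overall would reject most of them if there are four. I don't know that running both will settle an unknown pool, but it's my first thing to try. I'll run both, report Overall, and flag every name whose conclusion changes.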